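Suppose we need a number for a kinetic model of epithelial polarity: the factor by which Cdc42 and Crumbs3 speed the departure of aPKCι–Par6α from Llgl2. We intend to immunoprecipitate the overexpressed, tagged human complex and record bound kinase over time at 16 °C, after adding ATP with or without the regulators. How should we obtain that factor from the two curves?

Preload the beads with 10 μM ADP and 10 mM MgCl₂ before recording either curve.

To see why, adopt the likely but still hypothetical picture that isolation strips ADP from a stalled complex. Let a fraction f retain ADP and dissociate at a slow rate s, which regulators increase. The rest binds ATP immediately and dissociates at a fast rate k. The bound fraction is approximately

B(t) = f·exp(−st) + (1 − f)·exp(−kt).

When f is small, both curves mostly report k, and the apparent acceleration approaches one. Preloading raises f and exposes s.

ADP could instead be a simple inhibitor, with regulators acting separately, but the behavior itself is clear. ATP alone releases most unloaded kinase within minutes, whereas loaded kinase needs the regulators too for efficient release.

After loading, therefore, add 100 μM ATP with or without 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide. Sample across 15 minutes, fit both rates, and report their ratio as the apparent acceleration for preloaded beads at 16 °C.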